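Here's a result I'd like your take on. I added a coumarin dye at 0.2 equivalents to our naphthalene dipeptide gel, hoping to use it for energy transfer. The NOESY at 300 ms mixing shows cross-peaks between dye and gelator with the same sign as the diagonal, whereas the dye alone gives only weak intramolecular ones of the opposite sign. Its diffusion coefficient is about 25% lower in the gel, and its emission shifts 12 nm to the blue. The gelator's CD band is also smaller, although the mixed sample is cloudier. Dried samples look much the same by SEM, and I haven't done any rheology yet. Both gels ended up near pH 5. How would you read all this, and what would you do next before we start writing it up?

The dye very probably binds to the gelator assemblies and exchanges with a free pool. The NOE sign change is typical of a transferred NOE, and the slower diffusion and blue shift support that. You haven't yet shown intercalation or energy transfer, though. The smaller CD band could just reflect scattering, and dried SEM says little about the wet network.

Before writing, I'd do these in order:

1. Test energy transfer by exciting the naphthalene near 280 nm, with matched controls of each component alone. Look for sensitised coumarin emission and a shorter donor lifetime, which is insensitive to inner filter effects.
2. Repeat the CD in a 0.1 mm cell, recording absorbance too. If the decrease survives with little scattering, the packing or amount of fibre has probably changed.
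3. Check the wet gel under crossed polarisers for dye crystals. If you find any, drop to 0.05 equivalents.
4. Run NOESY at 50 and 100 ms, since spin diffusion at 300 ms makes specific contacts unreliable. Add a nonbinding diffusion reference to correct for obstruction.
5. Run frequency and strain sweeps in triplicate, with and without dye, matching age and pH closely.

If the donor lifetime is unchanged and there's no sensitised emission, write it up as dye binding and try an acceptor with better spectral overlap.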